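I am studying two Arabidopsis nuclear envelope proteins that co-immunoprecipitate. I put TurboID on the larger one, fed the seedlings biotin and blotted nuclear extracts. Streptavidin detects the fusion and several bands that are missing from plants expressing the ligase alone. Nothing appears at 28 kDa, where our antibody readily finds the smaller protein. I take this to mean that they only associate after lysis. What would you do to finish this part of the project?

Make the smaller protein the bait before drawing that conclusion. A band requires a protein to be nearby in sufficient quantity and also to take up biotin readily. A close partner that fails the last requirement can be invisible.

Express its TurboID fusion, confirm that it reaches the nuclear envelope, and repeat the labeling beside your ligase-only plants. Align streptavidin and antibody strips from a single blot to locate the new fusion, its untagged counterpart and the larger protein.

If the larger protein labels strongly and specifically, proximity in the plant is supported. If both forms of the smaller protein also stay faint, it is probably a poor substrate, since even an attached ligase hardly marks it. If it labels itself well, consider tag position or abundance as reasons for the original gap. Should neither protein label the other, the question stays open.

Dictyostelium γ-tubulin is a poor acceptor of this kind, but that evidence is qualitative and may not transfer to plants or TurboID. The swap tests your own case.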